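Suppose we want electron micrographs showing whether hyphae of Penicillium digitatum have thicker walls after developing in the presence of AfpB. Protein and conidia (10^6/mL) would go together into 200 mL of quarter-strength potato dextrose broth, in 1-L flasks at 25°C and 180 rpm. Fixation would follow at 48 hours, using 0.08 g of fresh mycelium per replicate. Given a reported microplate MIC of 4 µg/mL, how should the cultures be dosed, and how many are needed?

Begin with where a micrograph comes from. A section requires hyphae, and those hyphae must have grown in the flask with the protein present. Let Y(c) be the fresh mass per flask at 48 hours at concentration c, and let M be the mass required. The number of flasks per replicate is

N = M / Y(c), rounded up.

The plate MIC does not appear in this formula. It marks where growth stops in a well. Choosing c = MIC/4 quietly assumes that growth stops at about the same concentration in a flask.

For at least one P. digitatum strain in this setup, that assumption is false. Y is too small to measure at 0.25 µg/mL, which is MIC/16, and reportedly also near MIC/60. With Y effectively zero, no practical number of flasks supplies the specimen. The cause of the gap is unsettled, but the calculation needs only the yield.

It follows that c must be chosen where Y is known to be usable. At 0.03 µg/mL, about MIC/130, this strain gives around 0.05 g, roughly a twentieth of the untreated harvest. Then M / Y = 0.08 / 0.05 = 1.6, so N = 2.

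For another strain, Y must be measured. Run the plate MIC together with untreated, MIC/4, MIC/32 and MIC/256 flasks, using a single spore suspension and protein batch, and weigh at 48 hours. An adequate Y at MIC/4 lets you dose near there. If Y is inadequate while the control is normal, begin by trying replicated twofold dilutions from the lowest inadequate dose until N becomes practical.

The small yield also shapes the interpretation, because a thicker wall could reflect either AfpB itself or stunted development. Giving 48-hour mycelium 1 µg/mL for 1 or 3 hours sidesteps the yield problem, but shows hyphae that formed mostly without the protein.

Our question concerns hyphae that developed with it. For the strain described, we therefore dose at 0.03 µg/mL and pool two flasks per replicate.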